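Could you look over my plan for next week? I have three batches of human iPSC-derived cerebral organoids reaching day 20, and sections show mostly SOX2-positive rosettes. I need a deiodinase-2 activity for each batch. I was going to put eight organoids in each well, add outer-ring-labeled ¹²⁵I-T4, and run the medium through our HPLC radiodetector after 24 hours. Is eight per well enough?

Use those organoids for sonicates instead. At day 20, medium may show no T3 even when the enzyme is working, possibly because precursors keep it, although that remains unproven.

Sonicate several pools per batch on ice. Pilot 50–100 µg protein with your tracer, 1–2 nM T4 and 20 mM dithiothreitol, adding 10 nM unlabeled T3 so that deiodinase-3 spares your labeled product. Incubate for 1–3 hours at 37°C beside tissue-free blanks. Extract everything with two volumes of cold methanol, centrifuge, and quantify labeled T3 by HPLC. Report the result as enzyme capacity.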